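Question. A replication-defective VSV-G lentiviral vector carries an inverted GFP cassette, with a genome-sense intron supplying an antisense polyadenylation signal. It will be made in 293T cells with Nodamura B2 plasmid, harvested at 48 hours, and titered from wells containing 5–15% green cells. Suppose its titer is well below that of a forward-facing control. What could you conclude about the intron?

Model answer. Undercounting through multiple integrations is the usual worry, but it is minor with so few cells positive.

More relevant is that one fault is being corrected twice. Once a fault is prevented, a treatment for its effects has little to contribute except side effects. The intron prevents opposing transcripts from forming double-stranded RNA, while B2 dampens the response to that RNA. In ecotropic γ-retroviral vectors with this intron, B2 reduces titer, possibly by obstructing packaging. A working intron might thus be blamed for the additive's cost.

For a lentiviral vector this is only a suspicion, particularly as VSV-G may let spliced, intron-free progeny enter the producers and regenerate double-stranded RNA.

No verdict on the intron is yet justified. Make production without B2 the baseline, and compare at least three paired preparations with and without it, balancing DNA with empty plasmid. Higher titers without B2 would establish a penalty. If both stay low, investigate re-entry and competing splice sites around the packaging signal.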